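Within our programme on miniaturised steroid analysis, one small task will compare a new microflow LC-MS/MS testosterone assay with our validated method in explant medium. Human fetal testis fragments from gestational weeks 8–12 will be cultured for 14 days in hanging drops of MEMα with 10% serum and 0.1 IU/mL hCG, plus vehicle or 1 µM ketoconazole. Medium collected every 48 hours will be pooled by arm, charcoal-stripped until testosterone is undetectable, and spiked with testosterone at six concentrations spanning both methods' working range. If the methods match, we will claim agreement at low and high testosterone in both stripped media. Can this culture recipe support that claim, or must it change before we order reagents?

The claim is analytical and narrow, so the recipe matters only through what it leaves in the final spiked samples. Serum brings its own steroids, binding proteins and phospholipids. Its testosterone is removed along with that made by the tissue, and removal is verified. Binding proteins and some lipids will remain and could affect recovery or ionisation differently in the two methods, but detecting such a difference is a proper purpose of this comparison.

Ketoconazole does more than lower testosterone. It alters precursor concentrations and could suppress ionisation if it co-eluted. Charcoal should remove much of this lipophilic drug and those precursors, however, and ketoconazole is far from testosterone in mass. The two stripped pools may therefore be very similar. That would undermine a claim about drug interference in untreated samples, but the applicants expressly confine themselves to stripped media.

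The hCG contributes negligible protein beside 10% serum, and the vehicle is common to both arms. Salts and any phenol red in MEMα are ordinary matrix components that both methods will encounter. Charcoal can contribute fines that adsorb a later spike, but routine clarification removes them, and any loss from a shared sample would lower both readings together.

One could question whether the fragments sustain steroid output for 14 days, whether gestational age changes their response, or whether 1 µM ketoconazole inhibits sufficiently. None of these bears on the result. The low and high concentrations come from the spikes, so they cover the working range however the tissue behaves. Pooling likewise erases biological variation that this claim does not need.

The recipe can support the stated claim of agreement at low and high testosterone in both stripped media. I am confident that it needs no change, and the reagents can be ordered as planned.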